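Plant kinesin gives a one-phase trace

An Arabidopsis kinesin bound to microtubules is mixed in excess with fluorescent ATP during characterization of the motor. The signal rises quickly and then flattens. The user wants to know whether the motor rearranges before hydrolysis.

Dimming from diphosphate release may be canceling a small conformational rise, so one phase need not mean one step. Measure each available label's diphosphate Kd on microtubule-bound motor. Select a rapidly binding, hydrolyzable analog whose product Kd is far below the final motor concentration, bringing the bound fraction, [E]/([E] + Kd), close to one. If a slow phase emerges at the cleavage rate, try ATPγS with the same fluorophore and confirm that it stays intact. Persistence supports rearrangement before hydrolysis. If no product binds tightly, include release in the fit.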